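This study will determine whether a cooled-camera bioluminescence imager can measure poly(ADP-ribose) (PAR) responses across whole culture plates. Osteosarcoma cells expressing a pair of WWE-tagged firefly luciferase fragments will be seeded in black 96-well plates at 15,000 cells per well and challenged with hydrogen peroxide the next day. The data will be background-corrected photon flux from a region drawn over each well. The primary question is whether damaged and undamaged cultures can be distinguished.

The customary first comparison would be vehicle against several hundred micromolar peroxide. We will not use it, because such exposure suppresses this reporter's light whichever detector collects it, and the imager could be wrongly rejected. The useful range is expected to be only about 12.5–50 µM.

1. Eight wells each will receive 0, 3.1, 6.25, 12.5, 25, 50, 100 or 200 µM for 30 minutes. Imaging will begin four minutes after a change to medium containing 150 µg/mL D-luciferin.
2. A matched line bearing the PAR-binding-deficient R163A WWE domain on its N-terminal fragment will be handled identically.
3. Within each line, response will be defined as mean treated flux divided by mean vehicle flux.
4. Increases confined to the sensor will be attributed to PAR. Decreases common to both lines will be classified as interference.
5. Imager performance will be judged at a dose where response is still increasing, with PARP inhibition confirming specificity.

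Evidence for the upper limit is confined to one cell line, so our own titration will govern the final dose.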